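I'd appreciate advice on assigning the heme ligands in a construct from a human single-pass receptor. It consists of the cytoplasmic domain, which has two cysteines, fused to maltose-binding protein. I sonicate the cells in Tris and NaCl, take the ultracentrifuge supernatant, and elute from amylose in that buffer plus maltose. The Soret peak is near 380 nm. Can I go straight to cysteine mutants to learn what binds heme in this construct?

The usual approach is to compare wild type and mutants in one buffer, and its flaw appears when that buffer contains detergent. With a solubilized membrane fragment, detergent may remove a ligand without releasing heme, which justifies comparing two detergents first. Your domain comes from the supernatant and has only met Tris, salt and maltose. That concern does not apply, so go ahead.

Purify the wild type, both single mutants and the double mutant together in your present buffer. Scan at similar protein concentrations against elution buffer, and look at band shape as well as heme content, because a ligand mutant can remain colored.

Your peak is compatible with one thiolate, but free hemin absorbs there too. Check that the color follows the protein through gel filtration. Then treat an aliquot with imidazole. Bands near 360 and 421 nm would support a cysteine ligand, and losing that response in one mutant would point to the residue. Confirm with electron paramagnetic resonance, and state the assignment as applying to the isolated domain.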